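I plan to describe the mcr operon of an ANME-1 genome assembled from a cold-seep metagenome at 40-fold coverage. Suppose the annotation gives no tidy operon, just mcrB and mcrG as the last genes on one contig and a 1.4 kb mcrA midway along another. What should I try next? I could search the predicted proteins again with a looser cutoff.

Both searches would depend on one program's idea of what a gene looks like. Whenever a total comes from a detector tuned to one form of its target, other forms are scored as absent. Endotoxin tests, for instance, reveal bacteria through a surface molecule that mycoplasmas lack, so a contaminated culture can pass.

Your detector is the gene caller, and the form it can skip is a stub at a contig end, just where mcrA should follow your mcrG. No cutoff will retrieve a protein that was never predicted. You could report one relocated gene where there are two copies.

Some ANME-1 assemblies have exactly this arrangement: the lone 1.4 kb mcrA is a truncated extra, while the 1.7 kb operon copy survives only as an unannotated fragment. Extract the raw DNA from mcrG to the contig end and search it in all six frames against full-length ANME-1 McrA. Then look for XerC/XerD-type integrases flanking the short gene. If you find both the fragment and the integrases, check reads across the junctions, and report a probable mcrBGA operon interrupted by assembly, plus a separate truncated mcrA.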